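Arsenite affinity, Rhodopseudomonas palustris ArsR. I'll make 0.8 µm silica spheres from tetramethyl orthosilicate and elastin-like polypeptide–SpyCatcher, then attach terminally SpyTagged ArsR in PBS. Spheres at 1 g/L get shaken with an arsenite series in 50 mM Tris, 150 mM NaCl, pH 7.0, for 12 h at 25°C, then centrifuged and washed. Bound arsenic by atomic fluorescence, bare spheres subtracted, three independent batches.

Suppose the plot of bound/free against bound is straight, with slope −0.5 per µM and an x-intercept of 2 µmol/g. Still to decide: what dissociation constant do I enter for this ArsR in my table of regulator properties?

For one class of independent sites, bound/free equals (Bmax − bound)/Kd. The slope is therefore −1/Kd, and the x-intercept gives the capacity.

Tethering could distort or obstruct the arsenite site. However, a terminal SpyTag gives a defined attachment under mild conditions, and ArsR is added after the silica has formed, so it is not entombed. Fully blocked molecules would lower the capacity without changing the slope, while a substantial mixture of distorted and intact sites would tend to curve the plot. A uniform shift remains possible, but nothing here suggests one large enough to matter.

Washing could remove bound arsenite, but coordination by cysteine thiolates should make release slow relative to brief washes. Losing a constant fraction would also change the intercept while leaving the slope intact.

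The value to enter is Kd = 1/0.5 = 2 µM, equivalent to an association constant of 5 × 10⁵ M⁻¹. It should be annotated as measured on immobilized ArsR in 50 mM Tris, 150 mM NaCl, pH 7.0, at 25 °C. The 2 µmol/g intercept is the binding capacity of the spheres and belongs in a separate column.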